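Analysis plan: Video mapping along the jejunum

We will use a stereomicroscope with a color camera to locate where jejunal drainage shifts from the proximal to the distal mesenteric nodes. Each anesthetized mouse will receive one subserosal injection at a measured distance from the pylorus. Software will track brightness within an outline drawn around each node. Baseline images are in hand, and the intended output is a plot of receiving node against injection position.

The conventional choice would be 2% Evans blue or Chicago blue, but these spread along the gut, lymphatics and nodes and would blur the boundary we seek. India ink and graphite would give the opposite error, a compact deposit with no visible drainage. Measuring brightness by camera cannot correct where a tracer goes.

We will therefore inject 10 µl of black Chinese calligraphy ink, which remains local and reaches the node within seconds. Support for this choice is qualitative and limited to one brand of each ink. We will first test AMI ink, as supplied, in the ileum, and require a compact deposit and a darkened lymphatic and node within a minute.

Recording will begin before injection. We will analyze only injections that raise a subserosal pocket, and assign a node when it has darkened by one minute and a filled vessel connects it to the deposit. A site may have two receiving nodes. Good pockets with flat brightness traces will prompt a change of ink and will not be scored as absent drainage.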